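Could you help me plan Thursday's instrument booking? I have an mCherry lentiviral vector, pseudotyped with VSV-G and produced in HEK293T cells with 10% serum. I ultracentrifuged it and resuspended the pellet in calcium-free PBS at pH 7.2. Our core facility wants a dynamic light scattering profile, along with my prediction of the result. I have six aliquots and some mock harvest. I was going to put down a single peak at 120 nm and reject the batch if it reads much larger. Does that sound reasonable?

That prediction could be three- to fivefold too small, and you might discard usable vector. Purification removes the serum proteins that keep these virions apart, so they can cluster despite their negative charge. Predict a main peak near 400-500 nm with some free particles, then test it.

1. Measure the vector, diluent and identically processed mock at fixed attenuation and measurement position. Filter only the buffer, and compare correlation curves as well as histograms.
2. Calculate R as the large peak's intensity divided by the free-virus peak's intensity. Large particles dominate scattering, so this is not a number ratio.
3. Give most of your booking to a serum titration. Try 0, 1, 5 and 10% serum with undiluted and tenfold-diluted vector, counting carried-over serum and keeping pH below 7.4. Serum per virion is what matters, so dilute vector should disperse more completely at a given percentage. Expect R to fall roughly tenfold or more, leaving particles near 60-100 nm. Serum itself contributes peaks near 10 and 60 nm.
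4. Serum's own scattering also lowers R, so pass spare aliquots through a 0.2 µm filter. Dispersed vector keeps its signal, whereas clustered vector loses its large peak and perhaps half its p24 capsid protein.
5. Check that anti-VSV-G antibody and magnetic beads remove the large peak before you call it debris.
6. If a single 200 nm peak develops, suspect serum with calcium above pH 7.4. Test whether EDTA prevents it, and include virus-free medium, which can aggregate too.

These sizes rest on one laboratory's serum-grown vector, so let your own controls decide. Judge activity by transduction, because clustered vector is not necessarily inactive. When you compare batches, match serum, pH, calcium and standing time.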